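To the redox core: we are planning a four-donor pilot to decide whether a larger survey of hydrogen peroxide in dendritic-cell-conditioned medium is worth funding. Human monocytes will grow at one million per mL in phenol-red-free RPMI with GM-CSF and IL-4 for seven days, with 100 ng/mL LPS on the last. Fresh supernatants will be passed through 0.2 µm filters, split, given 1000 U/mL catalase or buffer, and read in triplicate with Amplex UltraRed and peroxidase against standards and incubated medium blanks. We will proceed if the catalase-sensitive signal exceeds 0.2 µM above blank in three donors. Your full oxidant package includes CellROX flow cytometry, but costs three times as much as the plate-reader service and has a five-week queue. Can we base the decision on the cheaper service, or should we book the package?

The decision rests on hydrogen peroxide in the medium, so I need to work out whether the plate assay could mislead in a way that CellROX would correct. CellROX reports oxidation inside cells and is not specific for peroxide. Cells could stain brightly while leaving almost none in the supernatant, so neither a positive nor a negative result would change the funding rule.

Could the Amplex signal come from something else? Medium can generate peroxide, and light can oxidize the reagent, but incubated blanks account for those backgrounds. The catalase split separates peroxide from other sources of fluorescence, and 1000 U/mL is ample. Filtration removes cells that might keep producing it during the read, and phenol red is absent. A threshold of 0.2 µM is above the assay's typical detection limit, with standards and triplicates to show the precision achieved.

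A false negative deserves more thought. Cells and any serum consume peroxide, so an early LPS burst may be gone by harvest. But the survey concerns what conditioned medium contains, so a low concentration at harvest would be a real answer. Loss after collection is limited by using fresh samples, and standard RPMI contains no pyruvate to scavenge it. Medium components could still dampen the fluorescence response, which would matter near the threshold if the standards were in plain buffer. That is easily handled on the same plate, and flow cytometry would not help with it.

Four donors cannot give a precise prevalence, but three positives out of four is a reasonable screen for further spending, and the package adds no donors. I am confident that tripling the cost and waiting five weeks would not improve this decision. I would book the plate-reader service, with the peroxide standards freshly diluted in the same complete medium, and apply the rule as written.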